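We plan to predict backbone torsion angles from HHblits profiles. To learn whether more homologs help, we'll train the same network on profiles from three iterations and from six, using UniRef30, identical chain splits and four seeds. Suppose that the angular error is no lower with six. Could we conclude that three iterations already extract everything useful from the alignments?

Best answer: Both arms sit well along a process that changes the kind of evidence as it increases the amount. Later additions resemble the target less, so they can obscure its fine features, and the best stopping place may precede both of your settings.

Torsion angles are very local, and remote homologs can bend differently. Your two profiles could both be degraded, and you would announce a ceiling that a shorter search might exceed. In secondary structure prediction, early PSI-BLAST profiles can beat late ones, probably through this effect. Labs disagree about that, and its extension to HHblits and angles is a conjecture.

You could conclude only that six iterations don't improve on three. To test whether fewer are better, add profiles built from the hits of iteration 1, of iteration 2, and the two profiles concatenated. Keep your four seeds and bootstrap the differences over validation chains. If an early input reliably lowers the error, use it.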